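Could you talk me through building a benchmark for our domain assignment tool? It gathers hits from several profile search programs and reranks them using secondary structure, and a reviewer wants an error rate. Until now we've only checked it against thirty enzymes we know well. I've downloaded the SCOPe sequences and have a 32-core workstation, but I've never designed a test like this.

Search SCOPe against itself and count how often your top assignment has the wrong superfamily. Your workstation is plenty.

- Use the 40% identity subset, splitting by fold into tuning (20%) and test (80%) sets. Put your thirty enzymes' folds in tuning, and freeze thresholds before testing.
- Calibrate each program separately on its wrong tuning hits before pooling, since the same cutoff after rescoring can pass very different shares of them.
- Exclude profiles from the query's own family to test remote detection.
- Count the same superfamily as correct and different folds as wrong. Ignore cases in between and known related folds, such as Rossmann-like ones.
- Use predicted query secondary structure if that's what users will have.
- Repeat with the true superfamily removed, where the tool should abstain.

Report the fraction of wrong calls at your default cutoff, with confidence intervals from bootstrapping superfamilies. Then compare sensitivity at 1% error against each program alone and the pooled hits without reranking.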